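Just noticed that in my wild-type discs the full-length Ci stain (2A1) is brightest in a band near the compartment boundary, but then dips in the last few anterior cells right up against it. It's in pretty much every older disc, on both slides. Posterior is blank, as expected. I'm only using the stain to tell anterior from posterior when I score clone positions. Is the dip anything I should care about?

No, that dip is normal, and your stain is doing what it should. The cells right against the boundary receive the most Hedgehog, which converts full-length Ci into a highly active but short-lived form. In late third instar discs they also turn on Engrailed, which lowers ci transcription and fits with your seeing it in older discs. The bright band lies just anterior to them, where there is enough Hedgehog to block Ci processing without those effects.

It only matters for where you draw the line, because the dim cells are still anterior:

1. Put the boundary where the weak staining drops to posterior background. Using the edge of the bright band would place it a few cells too far anterior.
2. Turn up the display contrast to find that edge, and use single confocal sections or a thin projection, since the curvature of the disc can blur it.
3. If a clone sits entirely in the dim strip, or its genotype alters Ci levels, follow the boundary in from the tissue on either side.

Should a close call ever matter, ptc-lacZ gives a sharp edge at the boundary and is strongest in the cells where Ci dips. En is less useful there because it extends into those same anterior cells. Otherwise, carry on scoring with 2A1.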